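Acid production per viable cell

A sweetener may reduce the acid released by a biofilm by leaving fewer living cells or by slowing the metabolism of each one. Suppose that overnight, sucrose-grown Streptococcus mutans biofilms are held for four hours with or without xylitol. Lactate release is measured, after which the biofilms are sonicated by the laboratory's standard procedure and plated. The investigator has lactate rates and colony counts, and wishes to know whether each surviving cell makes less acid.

The desired quantity is the lactate rate divided by the number of viable cells. Colony counts can supply the denominator only if both groups are equally well dispersed. Sonication must therefore be calibrated on the condition that resists it most.

A standard procedure has usually been developed on untreated material. Xylitol, however, induces the lectin GbpC, which is thought to crosslink cells to the surrounding glucans. Within four hours the biofilm may be cohesive enough to leave the sonicator as large fragments, each of which forms a single colony. If the count is thereby halved, the calculated acid output per cell doubles, and real metabolic inhibition may be hidden. The existing counts cannot reveal this error, so new biofilms are required.

First, pilot biofilms from both groups receive 4, 8, 12 or 16 cycles of ice-cold sonication, with 10 seconds of power and 10 seconds of rest per cycle. Second, a minimum of three transmitted-light fields is scored for each sample. The aggregated fraction is the area occupied by objects exceeding a cell pair divided by the whole cell area, and it understates the contribution of thick fragments. Third, the briefest routine that disperses the more resistant group is adopted for both. Fourth, the investigator confirms that both fractions are similarly low and that control viability has not fallen. Only then is the experiment repeated and each lactate rate divided by its matching count.

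Cohesion can be assessed in parallel by giving separate biofilms a routine barely sufficient for controls and scoring the surviving fragments.

Toughening is documented for a single strain background in vitro and may be absent where glucan is scarce. Its effect on counts is deduced from the way colonies form. Plating each pilot suspension shows how large that effect is in a particular system.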